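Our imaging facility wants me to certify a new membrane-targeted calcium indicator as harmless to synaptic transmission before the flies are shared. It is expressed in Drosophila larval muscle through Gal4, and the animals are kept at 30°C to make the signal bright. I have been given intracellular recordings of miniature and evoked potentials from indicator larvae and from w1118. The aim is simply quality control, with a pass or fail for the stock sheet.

These two groups cannot isolate the indicator, because they also differ in Gal4. A muscle driver at this temperature may take about a third off mini amplitude while release climbs by about half. I could reject a good sensor for that. I could also pass a bad one, since a sensor that blocked the extra release would give a reassuringly w1118-like quantal content.

I will therefore grow w1118, driver/+, undriven indicator, and driven indicator together. For each cell, I will tabulate mean mEPSP, mean EPSP, and quantal content, which is the second divided by the first. Driver/+ against w1118 tells me what the expression system costs. I need that measured here, as few drivers have been examined. Undriven indicator against w1118 checks the insertion. The verdict rests on whether driven indicator stays within a preset tolerance of driver/+ on all three measures.

If release looks deficient, I will record again after rearing at 25°C and confirm expression, because hot synapses can lose their capacity to compensate. The stock sheet will specify driver and temperature.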